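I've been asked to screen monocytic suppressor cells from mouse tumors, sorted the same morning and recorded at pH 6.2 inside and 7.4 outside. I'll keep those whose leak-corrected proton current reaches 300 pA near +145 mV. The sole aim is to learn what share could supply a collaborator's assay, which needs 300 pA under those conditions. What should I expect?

A size cutoff on a weak population makes me pause, because it discards real cases along with noise. An intensity filter in mass spectrometry does this when it drops the faint companion ions needed to work out a metabolite's mass. These cells often carry under 100 pA of genuine Hv1 current, so my cutoff will reject true positives, and would badly understate how many have the channel.

But that error needs the rejects to belong in my answer. I'm counting cells that can deliver 300 pA, and a perfectly genuine 70 pA current cannot. Recovering every such cell would leave the share unchanged.

I expect a low yield, though I can't give a figure in advance. I'll keep the cutoff, divide passing cells by all cells successfully recorded, and report the share reaching 300 pA.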